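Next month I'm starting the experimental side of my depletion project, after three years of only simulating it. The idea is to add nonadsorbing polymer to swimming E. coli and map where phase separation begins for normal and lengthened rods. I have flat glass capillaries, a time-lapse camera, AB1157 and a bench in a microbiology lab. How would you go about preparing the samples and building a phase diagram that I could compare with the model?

Start with a coarse grid of cell and polymer concentrations, then refine near the boundary.

1. Grow AB1157 in tryptone broth at 30 °C to OD600 0.5. For longer rods, include 10 to 20 µg/mL cephalexin for the last hour.
2. Wash gently into phosphate motility buffer with EDTA, adding glucose to sustain swimming as oxygen runs out.
3. Check both lengths at your highest density without polymer for the full two hours. In strains expressing the adhesin antigen 43, cephalexin can greatly increase clumping, which you could mistake for depletion. If yours clump, try Δflu for both lengths, confirming that it behaves like its parent when untreated and stays motile and dispersed when elongated.
4. Try sodium polystyrene sulfonate of about 70 kDa at six concentrations from 0 to 2 wt%, with cell volume fractions of 0.5, 1, 2 and 5%. Dextran is a neutral alternative, though it also raises viscosity.
5. Mix just before loading BSA-coated capillaries, seal with petroleum jelly and image every minute for two hours. Measure swimming speed alongside, and score only while it holds steady.
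6. Repeat with nonmotile cells for the passive boundary, and confirm that dilution disperses the clusters, as it should for depletion.

Bracket each boundary with three independent cultures. Plot cell volume fraction against free-volume-corrected polymer concentration, and give the model your measured lengths and speeds. Use the same onset criterion and observation time in both, remembering that real clusters also sediment.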